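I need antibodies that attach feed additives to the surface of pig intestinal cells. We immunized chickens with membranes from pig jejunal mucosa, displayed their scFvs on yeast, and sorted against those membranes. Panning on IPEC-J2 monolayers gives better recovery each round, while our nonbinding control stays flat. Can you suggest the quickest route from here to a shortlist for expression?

A shortlist picked now could mistake matrix binders for surface binders. Mucosal membranes can carry extracellular matrix, and IPEC-J2 cultures make it too, so beating your control proves little about the target. Collagen depletion would cover few matrix antigens.

Go back to the sorted pool. In every round, including the first, let decellularized IPEC-J2 matrix capture yeast before moving the unbound fraction onto living cells. Count the proportion of applied yeast recovered from each, and shortlist once cells clearly outperform matrix and the pool outperforms your control. This approach has little direct testing, so confirm each candidate's preference for cells.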